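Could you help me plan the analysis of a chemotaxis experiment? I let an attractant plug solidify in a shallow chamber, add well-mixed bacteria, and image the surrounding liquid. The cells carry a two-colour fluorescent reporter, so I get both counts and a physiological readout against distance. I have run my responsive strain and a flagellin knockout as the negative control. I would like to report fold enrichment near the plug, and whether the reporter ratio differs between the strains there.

The most useful change is to replace the knockout with controls that swim. Expect the knockout to be nearly absent beside the gel and to level off farther away. Loading probably leaves an undisturbed layer of cell-free liquid there, which mixing the culture cannot fix. Swimmers would cross 50 µm of it in seconds, whereas non-swimmers would need nearly two hours. Your fold enrichment would then have almost zero underneath it.

1. Run your responsive strain with a plug containing only buffer. Also run a motile mutant lacking the relevant receptor with the attractant, which accounts for its metabolism. Both profiles should be roughly flat.
2. Fix one imaging time between 15 and 30 minutes. Use about four separate plugs per condition and photograph two opposite sides of each.
3. Draw the edge from the gel itself. The line where cells start is unreliable.
4. Bin the counts parallel to that edge, at 10 µm or finer so a narrow gap stays visible. Convert to density and divide by each profile's distant plateau.
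5. Record where the knockout climbs to 0.5. That is your gap width.
6. Obtain fold enrichment by dividing the normalized test profile by a normalized swimming control.
7. Drop sparsely populated bins from the reporter analysis. Their colour ratio is background, and the knockout cannot be a physiological control in a place it has not reached. Compare with the swimming mutant there.

The support for this gap is narrow, coming from E. coli in one type of chamber, and its cause remains a proposal. To verify it, put the knockout around a buffer plug. The gap should be there at once, beads of similar size should stay out, and swimmers should get in. If swimmers stay out too, look for a skirt of gel or a misdrawn edge. If the gap expands, look for fluid movement.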